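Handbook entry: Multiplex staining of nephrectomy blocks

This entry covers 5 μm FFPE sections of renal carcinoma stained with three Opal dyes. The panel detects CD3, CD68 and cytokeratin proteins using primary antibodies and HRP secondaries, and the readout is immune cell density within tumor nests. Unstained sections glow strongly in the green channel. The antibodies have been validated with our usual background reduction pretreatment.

1. Confirm what the panel detects. In RNAscope, an alkaline peroxide photobleach must wait until after AMP3 and precede the first HRP reagent, because bleaching before hybridization impairs staining, probably by degrading RNA. This panel detects only proteins, so that concern does not apply.
2. Bleach during pretreatment as usual, since these antibodies tolerate it and no dye is present yet.
3. Rinse thoroughly, because residual bleach could impair HRP.
4. Run the antibody and Opal cycles, counterstain and mount. Nothing here calls for a change of order.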